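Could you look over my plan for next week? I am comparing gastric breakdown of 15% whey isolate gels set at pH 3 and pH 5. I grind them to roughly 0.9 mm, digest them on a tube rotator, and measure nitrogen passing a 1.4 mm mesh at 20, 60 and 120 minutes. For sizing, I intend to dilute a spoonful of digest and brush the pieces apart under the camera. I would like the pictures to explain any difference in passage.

Photograph the digest before you dilute or brush it. Ground pH 3 whey gel is sticky, and its clumps can survive your rotator and stay on a mesh that equally fine pH 5 gel passes. Brushing would erase the objects you need to measure.

1. Prepare separate imaging and sieving tubes for every time point, with replicates. Photograph the fresh mince undiluted and dispersed as a baseline.
2. Ease each imaging tube into a wide dish and photograph immediately, adding nothing. Tilt it to learn which pieces travel together.
3. Switch watershed splitting off and outline each clump whole. Calculate d = 2√(area/π) and the fraction of total area in objects exceeding 1.4 mm.
4. Now dilute and disperse that material and take a second picture. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. Your pH 5 gel shows how much comes from chance overlap.
5. Sieve the partner tube and photograph the residue before rinsing. Use the same minimal rinse throughout, and check on spare tubes whether more rinsing raises passage.
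6. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, since evaporation inflates the result.
7. Follow free amino groups and pH. The pH 5 gel can raise digest pH and slow pepsin, yet still pass readily.

If the residue disperses into fragments below 1.4 mm, clumping probably held it back. A late rise in passage could then mean that clumps came apart, so consult the amino groups before crediting proteolysis. Report your mixing conditions too, because a more forceful method may remove the retention.

The evidence for this explanation is limited and largely visual, and paired imaging has not been validated. Run a few pilot tubes first.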